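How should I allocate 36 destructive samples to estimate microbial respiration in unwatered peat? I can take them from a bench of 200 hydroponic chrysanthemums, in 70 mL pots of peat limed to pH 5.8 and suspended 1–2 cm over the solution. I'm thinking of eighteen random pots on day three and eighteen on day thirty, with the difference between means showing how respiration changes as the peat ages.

Before dividing up replicates, ask whether they remain in the same condition, given that each hangs just above a liquid with strands growing towards it. Surface tension can bind wet strands into a wick, and whatever is attached above then takes up water. That happens in some units and not in others.

Your early pots may mostly be drying, while the late ones could include nearly saturated peat. Respiration depends strongly on water and air, so you could attribute to age a change caused by wetting. More random replicates would not remove that confounding.

It takes as few as three chrysanthemum roots, clinging together across this gap, to hold a pot above 70% water by volume. Before roots cross, it may be below 30%. On each date, therefore, survey the bench without lifting pots, which can create bundles. Count those with no roots in solution, separate roots and continuous wet bundles, and spread your eighteen samples across the classes present. After measuring respiration, oven-dry each sample and calculate percent water as 100 × grams lost / 70. Report the classes separately with their frequencies, and compare ages only where moisture overlaps.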